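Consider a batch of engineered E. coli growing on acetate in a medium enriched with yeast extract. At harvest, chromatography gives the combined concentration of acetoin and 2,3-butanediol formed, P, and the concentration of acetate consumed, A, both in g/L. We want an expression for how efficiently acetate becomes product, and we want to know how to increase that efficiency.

Reporting P/A would credit acetate with product made from the supplement. Write P = YA + B, where Y is the net yield and B is the supplement's contribution. Then P/A overstates Y by B/A. A matched culture lacking acetate estimates B, giving Y = (P − B)/A.

With abundant yeast extract, B can approach P, so Y is almost zero despite good growth. The estimate is then correct, and no further arithmetic will increase it. We must change the culture so that growth gets started, B stays small and acetate feeds production.

Buffered mineral medium with 5 g/L acetate, vitamins and 0.88 g/L aspartate is a good starting point. Aspartate is required only initially, so later feeds should contain acetate alone. Prefer a host lacking ldhA and adhE, which can improve production even with oxygen present. Continue subtracting, since B may still be nearly a third of P.

The derivation assumes that acetate leaves B unchanged, which lacks isotopic confirmation. As a check, double the aspartate. B should rise while P − B holds steady.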